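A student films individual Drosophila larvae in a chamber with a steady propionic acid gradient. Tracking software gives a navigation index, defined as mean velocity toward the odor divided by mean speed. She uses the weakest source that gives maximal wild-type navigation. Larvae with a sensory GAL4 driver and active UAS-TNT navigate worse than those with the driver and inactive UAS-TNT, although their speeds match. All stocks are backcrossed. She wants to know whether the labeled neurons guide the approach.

**1. Do the tracks show that the neurons are required?**

They show only a genotype difference. The active strain may be less attracted even without GAL4, despite backcrossing and a stimulus that saturates wild type. Inactive TNT misses this, and matching speeds do not exclude a sensory defect. Evidence for the artifact comes from one odor and assay, so she must check her chamber directly.

**2. How should she choose the stimulus?**

She should cross both TNT lines to the background strain, then track these offspring and the driver/inactive group at several source concentrations. Before filming more silenced larvae, she should fix the lowest concentration at which all three navigate strongly and similarly.

**3. What would support a requirement?**

She should run all four genotypes together and fit a two-way ANOVA on driver presence and TNT form. Silenced larvae must score below both driver/inactive and driverless active larvae in post-hoc tests. The specific effect is the active-minus-inactive difference with the driver, minus that difference without it. It needs a confidence interval and applies only to that gradient.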